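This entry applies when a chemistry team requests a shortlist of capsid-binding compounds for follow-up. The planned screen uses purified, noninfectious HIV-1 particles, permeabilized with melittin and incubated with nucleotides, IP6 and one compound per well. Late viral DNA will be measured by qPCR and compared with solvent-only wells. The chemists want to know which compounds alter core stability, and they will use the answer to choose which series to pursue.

1. Before adding compounds, set up solvent-only reactions at 1, 2.5 and 10 µg/mL melittin, each with and without 40 µM IP6. This step matters most. At doses under roughly 2.5 µg/mL, particles can complete late DNA unsupplemented, so a bright signal does not show that the screen responds to capsid stabilization.
2. Add wells without dNTPs and wells without melittin. The former reveal background such as plasmid carryover, and the latter show how much signal arises without deliberate permeabilization.
3. Compare late DNA within each pair. A usable dose gives strong synthesis with IP6 and a distinct loss without it. Keep a low dose if it passes.
4. If the loss is slight, make 10 µg/mL your first adjustment. For purified, envelope-protein-deficient particles at 50 nM capsid protein, this dose supports efficient synthesis that suffers when IP6 is left out.
5. Titrate again before a large screen if the particle concentration, strain, purification or melittin lot changes, since the useful dose may shift.
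6. Shortlist compounds only from runs at a dose that passed step 3.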